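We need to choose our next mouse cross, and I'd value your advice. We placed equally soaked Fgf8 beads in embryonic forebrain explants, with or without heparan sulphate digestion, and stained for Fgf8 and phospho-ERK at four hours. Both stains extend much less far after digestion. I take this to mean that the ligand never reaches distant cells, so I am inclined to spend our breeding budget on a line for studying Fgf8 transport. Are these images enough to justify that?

Hold off on the cross until you know whether the beads remained comparable. In tissue lacking heparan sulphate, they can lose roughly half their signal over a few hours. Fgf8 may have reached distant cells early and faded before you looked.

Start with your existing slides. Quantify Fgf8 in a thin band just inside each bead's rim, using one unsaturated exposure throughout and subtracting blank-bead background. If the treated rims are dimmer, these images cannot distinguish failing supply from impaired transport. Nor will a tissue-to-bead ratio settle it, since earlier release helped build the gradient. Phospho-ERK depends on supply too, so it offers no independent confirmation.

Next, fix parallel cultures at one, two and four hours. Compare rims first, then compare the area and decay of the tissue profiles wherever the rims match. Broad early spread would undermine your reason for the cross, whereas restricted spread from matched beads would support a tissue effect worth pursuing. Depletion may explain only part of the loss, and its timing is not well established, so confirm the window in your cultures.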